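A hasty reader takes a doubled phosphorylated-to-total ratio on a blot to mean twice the phosphorylated protein. But the drug CHIR99021 can deplete the kinase GSK3β, for unknown reasons, and halving the total would give the same number.

Interaction screens also produce false hits. When each protein pair's luminescence is divided by its expression controls, poorly expressed pairs can rank highly because the divisor shrinks faster than the background. Both scores are large because their denominators are small.

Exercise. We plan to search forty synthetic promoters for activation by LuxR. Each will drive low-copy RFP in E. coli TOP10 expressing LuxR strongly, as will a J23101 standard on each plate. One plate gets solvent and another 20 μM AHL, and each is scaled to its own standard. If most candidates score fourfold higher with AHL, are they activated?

Solution. All the treated scores share one treated denominator, whose decline would lift them together. J23101 is the counterpart of total kinase, and unresponsive promoters would become hits, like the poorly expressed pairs. The result therefore wouldn't establish activation. Unlike the interaction screen, though, this one needs no fitted curve, just an undisturbed standard.

LuxR with this much AHL can cut J23101 to under a quarter of its output, enough to explain the whole increase. Recalculate Relative Promoter Units against solvent-only J23101, ideally included on both plates, and pursue only candidates that still rise. Let the AHL-treated standard serve solely to show how far J23101 fell.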